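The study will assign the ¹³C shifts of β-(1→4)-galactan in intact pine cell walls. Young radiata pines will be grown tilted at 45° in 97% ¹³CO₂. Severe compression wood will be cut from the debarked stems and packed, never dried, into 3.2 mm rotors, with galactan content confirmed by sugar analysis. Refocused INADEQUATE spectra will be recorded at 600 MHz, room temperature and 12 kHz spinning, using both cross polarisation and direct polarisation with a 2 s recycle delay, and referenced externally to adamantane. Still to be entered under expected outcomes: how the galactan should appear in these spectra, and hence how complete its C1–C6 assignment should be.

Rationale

The expected appearance depends on how freely the galactan moves. In hydrated primary walls, β-(1→4)-galactan is a flexible pectic side chain, giving sharp lines under direct polarisation with a short delay and little signal under cross polarisation. Carrying that behaviour over would predict an easy, complete assignment, provided the polymer has similar surroundings in compression wood.

Sensitivity should not be limiting. Severe compression wood is rich in galactan, sugar analysis will confirm this, and 97% enrichment supplies ample adjacent ¹³C pairs. Stiffening through dehydration is also unlikely, because the wood is never dried. External referencing could introduce a small common offset, but would not affect connectivity.

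Location matters much more. Compression wood galactan lies mainly in the outer S2 layer, an exceptionally lignified part of the secondary wall. Chains embedded in lignin, and possibly bonded to it, should be restrained even when wet. They should therefore cross polarise, while slower carbon relaxation suppresses their signal at a 2 s delay. Their lines will be broader and will share a spectrum with intense cellulose, mannan and xylan signals.

That overlap determines completeness. Galactan C1 near 105 ppm and C2 near 73 ppm almost coincide with their cellulose counterparts, so their double quantum sum offers little separation. C4 near 78 ppm is more distinctive and should anchor correlations to C3 and C5, although those two may partly merge around 74 to 76 ppm. The onward steps to C2 and C6 return to crowded regions.

The expected outcome is therefore a largely immobilised galactan, seen chiefly by cross polarisation, with a partial assignment: C4 secure, C3 and C5 probable, and C1, C2 and C6 at risk of remaining unresolved. Confidence is fairly high for restricted motion and moderate for the extent of overlap. A minor mobile fraction may give a complete, sharp C1–C6 trace under direct polarisation, but those shifts will be reported as belonging to that fraction, since they need not represent the bulk polymer.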